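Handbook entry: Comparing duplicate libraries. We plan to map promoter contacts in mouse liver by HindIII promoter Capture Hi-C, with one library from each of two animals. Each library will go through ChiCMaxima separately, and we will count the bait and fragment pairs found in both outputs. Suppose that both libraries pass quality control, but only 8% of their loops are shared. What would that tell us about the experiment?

1. Recount the shared loops, accepting a call for the same bait within 20 kb. Good replicates often place peaks on neighbouring fragments, so identical pairs understate reproducibility. Also count within 2.5 kb and by fragment ID, since ChiCMaxima's zero distance includes adjacent fragments.
2. Read the 8% against the caller. Exact agreement below 10% is ordinary for ChiCMaxima, compared with about 20% for CHiCAGO and 50% for GOTHiC. A higher figure need not mean better loops.
3. Shuffle one animal's calls, preserving calls per bait and the distribution of distances from baits, and recount. Results differ between labs, and wider windows admit chance matches. Compare the share of unmatched calls that gains a partner in the real and shuffled lists.
4. Do not reject the libraries because recovery is incomplete. Half or more of the calls can stay unmatched.
5. Report exact and tolerant agreement, since a 20 kb match cannot separate closely spaced enhancers. If the real gain clearly exceeds the shuffled gain, adopt the smallest window that captures most of it. Otherwise, retain exact matching.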